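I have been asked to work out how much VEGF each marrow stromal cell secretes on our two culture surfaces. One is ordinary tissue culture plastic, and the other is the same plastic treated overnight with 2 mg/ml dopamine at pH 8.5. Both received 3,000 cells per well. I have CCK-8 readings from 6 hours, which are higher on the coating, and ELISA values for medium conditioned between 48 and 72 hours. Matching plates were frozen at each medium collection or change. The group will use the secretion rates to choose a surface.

Everything depends on my denominator. Dividing by cells seeded, or by the early CCK-8 reading, would probably understate secretion on polydopamine. Plastic already supports these cells, and contact with a substantial coating can improve attachment while slowing division. I expect the coated wells to lead for about 12 hours and fall behind over 24–72 hours. By the collection window they should hold fewer cells, each with normal metabolic activity, so less VEGF per well could hide equal secretion per cell.

I will measure DNA in the frozen 48- and 72-hour plates and convert it to cell numbers with a standard curve. For each surface, the rate is background-corrected VEGF amount divided by mean cell number and by 24 hours. Averaging the two counts gives an approximate mean.

Laboratories disagree about this slowdown, so I will let those counts decide whether it happened here, and confirm it with EdU in a fresh plate. Tests showing that free polydopamine is harmless cannot settle the matter, because the effect requires contact with the coating.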